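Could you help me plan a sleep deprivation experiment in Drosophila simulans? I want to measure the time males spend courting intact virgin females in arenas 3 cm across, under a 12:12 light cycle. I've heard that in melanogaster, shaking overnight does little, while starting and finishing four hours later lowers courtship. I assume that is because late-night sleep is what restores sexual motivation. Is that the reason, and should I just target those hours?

The effect is real in Canton-S melanogaster males courting decapitated virgins in small chambers. Shaking from lights-off to lights-on (ZT12-ZT0) leaves morning courtship roughly intact, ZT16-ZT4 reduces it, and 16 hours severely impairs it.

Nobody knows why the later window works. Shifting it changes both when the flies are deprived and when they are tested. Both windows also cover the late night, so I wouldn't build the experiment on your explanation.

Since your species, females and arenas all differ, choose the schedule with a pilot:

1. Assign males to no shaking, ZT12-ZT0 or ZT8-ZT0. Shake intermittently for about 15 seconds per minute.

2. Test all three groups for 10 minutes, about 30 minutes after lights-on. This holds test time constant. Running only the overnight group could leave you wrongly dismissing any effect of sleep loss.

3. Record walking as well. Canton-S males shaken for 16 hours are slower, so their impairment goes beyond courtship.

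4. In the main experiment, keep the undisturbed males and add a group given the same total shaking in half the time, ending at the same moment. Pair ZT8-ZT0 at 15 seconds per minute with ZT16-ZT0 at 30, or ZT12-ZT0 at 15 with ZT18-ZT0 at 30. In Canton-S, the 8-hour males lose less sleep, show no rebound and court much more than the 16-hour males, so total shaking does not explain the deficit. A claim about sleep loss alone would also need a non-mechanical method.

Let the pilot decide the schedule. If overnight shaking lowers courtship, keep it. If only ZT8-ZT0 does, use 16 hours. If neither does, check sleep loss and rebound against the same hours on the previous day. Where those are missing, adjust the shaking and repeat. Where both are present, report that up to 16 hours of deprivation did not detectably lower courtship in your assay.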